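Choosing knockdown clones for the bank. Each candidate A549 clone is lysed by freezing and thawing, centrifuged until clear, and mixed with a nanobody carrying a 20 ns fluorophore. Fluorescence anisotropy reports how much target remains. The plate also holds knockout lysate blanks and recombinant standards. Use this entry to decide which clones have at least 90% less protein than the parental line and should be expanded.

1. Prepare samples, blanks and standards in lysate containing 5 mM MgCl2 and treated with Benzonase (90 minutes, 37 °C). Soluble DNA and RNA survive centrifugation and can raise anisotropy, probably by slowing the probe, so good clones may appear to retain target.
2. Verify that background plateaus with more enzyme and that target survives on an immunoblot, since degradation would mimic knockdown.
3. Only then calculate the detection limit, 3.3 × blank standard deviation/calibration slope. An undetectable clone qualifies only if this limit is below 10% of the parental level.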